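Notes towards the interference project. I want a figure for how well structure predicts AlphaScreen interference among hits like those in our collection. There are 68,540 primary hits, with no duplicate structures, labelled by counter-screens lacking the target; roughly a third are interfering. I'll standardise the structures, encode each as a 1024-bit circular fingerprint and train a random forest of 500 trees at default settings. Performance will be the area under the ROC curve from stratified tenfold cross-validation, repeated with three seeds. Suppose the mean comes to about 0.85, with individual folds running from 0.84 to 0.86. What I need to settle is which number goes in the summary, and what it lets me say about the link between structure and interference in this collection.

A forest with 1024 features can certainly fit chance patterns in its training data. Those patterns do not predict held-out labels, however, and here there are no duplicate structures, no tuning and no feature selection to carry information across folds. With about 23,000 interfering and 46,000 other compounds, an absent relationship would give an AUC of 0.50, varying by roughly 0.01 per fold. Chance fitting cannot account for 0.85.

The labels also reflect everything in the counter-screen. Compounds can quench singlet oxygen, absorb light, compete with biotin for streptavidin or disturb metal-chelate capture where that is used. These are all real, structure-dependent forms of interference and belong in the result. Solvent and plate surfaces are broadly shared, while sporadic contamination or precipitation would mostly add label noise. To manufacture this score, handling artefacts would have to track chemical structure across much of the collection, which is unlikely. On the computational side, standardisation discards counter-ions and fingerprint folding merges some fragments, but both lose information and neither leaks labels.

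Close analogues will fall on both sides of a random split, so some performance comes from recognising chemical series. This would matter for a claim about unfamiliar scaffolds. The stated question concerns hits like those already in the collection, for which having relatives in the training set is representative.

The summary should therefore give the mean cross-validated ROC AUC of about 0.85, with the fold range of 0.84 to 0.86 described as a spread and not a confidence interval. It supports the statement that structure is substantially predictive of counter-screen-defined interference in this collection: a randomly chosen interfering hit outranks a randomly chosen non-interfering hit about 85% of the time. It does not mean 85% classification accuracy or establish a mechanism for any fragment.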